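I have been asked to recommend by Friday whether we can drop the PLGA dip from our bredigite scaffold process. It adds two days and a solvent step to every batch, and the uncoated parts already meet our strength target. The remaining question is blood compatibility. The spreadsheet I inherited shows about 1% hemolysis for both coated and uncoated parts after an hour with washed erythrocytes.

Keep the dip until we have a 24-hour comparison: that will be my advice. Bredigite goes on dissolving and exchanging ions long after the first hour, so this tie could open into a gap of tens of percentage points. I could be removing the very step that protects the cells.

I need triplicate tubes of each version for 1 hour and another set for 24 hours, all at 37 °C with the same scaffold mass, volume and buffer. Because cells age and ceramics shed particles, each set gets its own saline negative, water-lysed positive and cell-free scaffold blanks. I will pellet the cells, respin the supernatant, take absorbance at 541 nm minus 700 nm, and subtract the matching blank. Percent lysis is then 100 × (sample − negative)/(positive − negative).

My memo will show both times and rest on the later one. Evidence for delayed lysis is thin, so our own tubes must settle whether the coating matters here. Closed tubes probably overstate damage, and I won't present a high value as proof of harm in vivo.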